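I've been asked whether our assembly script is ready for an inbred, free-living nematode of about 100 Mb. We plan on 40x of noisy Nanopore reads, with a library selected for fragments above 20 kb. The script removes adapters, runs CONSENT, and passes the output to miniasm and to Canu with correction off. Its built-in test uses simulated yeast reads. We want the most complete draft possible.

Read length would be most people's first question, but the size selection should take care of it.

What catches my eye is that one intermediate serves two programs, displacing a stage that one of them normally does itself. Tools differ in which imperfections they can bear, and a small, tidy test may never expose the difference.

With noisy PacBio reads at this genome size, putting CONSENT in place of Canu's correction can reduce contiguity well over tenfold and drop a third of the assembly, while miniasm copes. Canu's filters probably reject the residual errors. Nanopore errors differ, so for our worm this is only a suspicion. If it holds, though, we could mistake a software mismatch for a difficult genome, and the yeast test might give no warning.

I won't approve it yet. I'll send raw reads to Canu by default, and run the old route once on the same real reads. A much lower total length, or far less sequence in contigs over 50 kb, would show that the problem carries over. Since correction can also fragment miniasm's output, I'll add miniasm on raw reads plus polishing, and compare all the routes for contiguity and base accuracy.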